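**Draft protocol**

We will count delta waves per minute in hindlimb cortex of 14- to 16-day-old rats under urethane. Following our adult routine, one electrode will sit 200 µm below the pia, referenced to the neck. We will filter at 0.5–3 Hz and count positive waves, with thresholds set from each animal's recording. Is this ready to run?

**Comments**

Mains hum is no obstacle, because it lies far outside your passband.

An adult placement is being reused in pups, and inherited settings fail when the property behind them changes enough to alter the reading. Immature middle-layer currents do put the reversal at 750–900 µm instead of 400 µm, so a contact between those depths would have the unexpected sign.

Yours lies above both reversals. Waves there are positive at either age, and you infer no layers from them, so the shift cannot invert what you count. Proceed as drafted.

1. Lower the electrode to 200 µm.
2. Filter and set the threshold.
3. Count positive waves per minute.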